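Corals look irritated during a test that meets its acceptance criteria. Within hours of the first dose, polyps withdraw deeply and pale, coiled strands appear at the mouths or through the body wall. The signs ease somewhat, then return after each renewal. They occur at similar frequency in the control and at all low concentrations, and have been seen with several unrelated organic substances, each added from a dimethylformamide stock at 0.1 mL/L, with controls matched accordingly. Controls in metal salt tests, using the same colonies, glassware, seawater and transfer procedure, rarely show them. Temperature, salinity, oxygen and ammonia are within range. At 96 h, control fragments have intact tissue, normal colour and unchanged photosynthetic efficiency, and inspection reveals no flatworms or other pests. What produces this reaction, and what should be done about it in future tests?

The dimethylformamide is the likeliest cause, since it is shared by the affected groups and absent from the metal tests. The strands are mesenterial filaments, which corals extrude when irritated, and each renewal delivers a fresh pulse of solvent. DMF can trigger this below the customary 0.1 mL/L limit while tissue, colour and photosynthesis stay normal.

Confirm this by comparing seawater alone with DMF at 0.006, 0.02 and 0.1 mL/L, scoring retraction and filaments over the first few hours, after one renewal and at 96 h. Include a fresh bottle, because old DMF can contain dimethylamine and formic acid.

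In future, avoid solvent where possible: stir excess chemical in seawater for 48 h, let it settle for an hour, dilute the clear middle portion and measure concentrations. Otherwise, use stronger stocks to keep DMF at about 0.006 mL/L or less (no safe level is established), premix before corals go in, and run both seawater and solvent controls. If signs persist, screen another carrier or use passive dosing. Add control behaviour to your acceptance criteria, and treat earlier results, especially behavioural ones, as potentially confounded.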